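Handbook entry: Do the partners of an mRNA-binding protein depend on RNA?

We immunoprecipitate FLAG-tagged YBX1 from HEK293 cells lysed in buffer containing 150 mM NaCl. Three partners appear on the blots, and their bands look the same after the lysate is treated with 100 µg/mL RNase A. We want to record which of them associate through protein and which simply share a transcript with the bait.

1. Leave all three unclassified for now. Some messenger ribonucleoprotein particles withstand this much RNase A at 150 mM NaCl, apparently because tight packing hides their RNA.
2. Prepare pairs of lysate tubes at 150, 450 and 600 mM NaCl. The salt must be present during digestion so that it can expose RNA to the enzyme.
3. Give one tube per pair 100 µg/mL RNase A and the other buffer, because salt alone can remove partners.
4. Incubate identically and measure surviving RNA, since salt also affects the enzyme. Immunoprecipitate, wash alike and blot.
5. Divide the digested partner/bait ratio by the undigested ratio at the same salt, over about four independent experiments. This isolates the effect of RNase.
6. Favor the highest salt at which the control keeps the partner. Retention that drops only at high salt indicates a protected RNA bridge. Retention near one throughout suggests a protein-mediated link, though not necessarily direct contact. Loss with salt alone is uninformative, so try an intermediate concentration.

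Evidence for this protection is limited, so check each bait separately.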